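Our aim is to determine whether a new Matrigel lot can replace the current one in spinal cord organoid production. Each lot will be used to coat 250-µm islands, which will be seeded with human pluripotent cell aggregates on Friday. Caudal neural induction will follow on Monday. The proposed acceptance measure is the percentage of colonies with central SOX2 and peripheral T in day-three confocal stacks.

Acceptance will instead depend on how often side views show a localized protrusion above a flat base. Islands that fill over the weekend will mostly form domes, usually with correct markers, so staining could pass a batch that barely protrudes.

Coverage will therefore set the start. We will inspect the afternoon after seeding day and add 10 µM SB431542 with 3 µM CHIR99021 when most islands are at least about half covered but still incomplete. Filled cultures will be reseeded more sparsely. As the optimum is poorly defined, both lots will be tested at several matched coverages.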